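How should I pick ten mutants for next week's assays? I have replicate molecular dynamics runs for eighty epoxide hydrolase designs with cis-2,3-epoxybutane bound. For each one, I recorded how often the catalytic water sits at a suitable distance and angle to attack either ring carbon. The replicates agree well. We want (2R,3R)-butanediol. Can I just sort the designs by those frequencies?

Counting near-attack conformations is the standard screen, and its weakness is that it misses effects that develop only near the transition state. That matters when reacting atoms bear bulky or conjugating groups, such as phenyl. Counts can then be as poor as guessing, and you need competing transition states from a large DFT cluster model.

Your epoxide carbons carry only methyl groups and hydrogens, so go ahead and sort. Rank by (wanted − unwanted)/(wanted + unwanted) counts, favor designs that reach attack geometry often, and assay your top ten.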